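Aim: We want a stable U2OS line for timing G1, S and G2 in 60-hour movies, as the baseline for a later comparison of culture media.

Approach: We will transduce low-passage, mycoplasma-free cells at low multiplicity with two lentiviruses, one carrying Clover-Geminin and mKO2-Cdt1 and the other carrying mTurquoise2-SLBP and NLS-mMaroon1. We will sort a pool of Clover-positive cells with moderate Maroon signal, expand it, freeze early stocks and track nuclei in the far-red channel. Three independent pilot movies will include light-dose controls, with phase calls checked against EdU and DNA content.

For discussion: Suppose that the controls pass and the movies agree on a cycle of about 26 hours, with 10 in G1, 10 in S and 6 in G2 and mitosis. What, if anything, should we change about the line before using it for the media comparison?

A 26-hour cycle fits into a 60-hour movie with room to spare, so cells born during the first day should usually give us a complete cycle. The split of 10, 10 and 6 hours is plausible for U2OS, although agreement between movies would not by itself exclude a consistent artifact.

The most serious candidate would be reporters that switch at the wrong moments. We infer the start of S from the Cdt1 and Geminin signals and its end from the loss of SLBP, and fluorophore maturation could shift an apparent boundary. But EdU and DNA content test those calls independently, and we are supposing that they agree. Likewise, the light-dose controls answer the worry that imaging four channels is stretching the cycle.

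Sorting on Clover favors cells that are in S or G2 that day, but this partial synchrony should wash out during expansion. The two sorted colors also select for both viruses. Low multiplicity and moderate Maroon signal limit the expression burden, while using a pool averages over insertion sites. Picking a clone would give tidier intensities at the risk of building our baseline on one unusual cell. Gradual silencing or drift remains possible, and our early frozen stocks already provide for that.

The far-red marker will spill into the cytoplasm when the nuclear envelope breaks down, briefly leaving us without a nucleus to follow. A histone fusion would show the chromosomes throughout, which would matter if we wanted to time the stages of mitosis. We are counting G2 and mitosis together, however, and the return of signal in two daughter nuclei gives us the boundary we need. Pilots that yield full cycle times would also show that we can track through division.

We cannot say that the reporters have no effect at all relative to parental cells. Our comparison will use the same line in every medium, though, so a small shared effect is unlikely to mislead us. We can be fairly confident that rebuilding would gain us nothing useful, and we should use the line as it is for the media comparison.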